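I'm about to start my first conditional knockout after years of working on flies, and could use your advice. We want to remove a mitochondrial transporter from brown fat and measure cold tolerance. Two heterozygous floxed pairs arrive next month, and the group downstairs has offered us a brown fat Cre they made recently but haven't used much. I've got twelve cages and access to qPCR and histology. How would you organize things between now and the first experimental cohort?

I'd validate the Cre while expanding the floxed line, because an untested driver is your biggest risk. Allow eight or nine months to the first cohort.

Cross it now to a reporter such as Ai14, using two cages. Examine brown fat, white fat, muscle, heart and hypothalamus against Cre-negative littermates, since deletion elsewhere can alter cold tolerance. Recombination is permanent, so even a gene specific to brown fat in adults can drive body-wide deletion if it fires briefly in the embryo. Check the driver gene in public RNA-seq, stage by stage from oocyte through early post-implantation. Early transcripts are only a warning, so let the first reporter litter decide. If the Cre is leaky or patchy, import the established Ucp1-Cre, though that also has some brain activity. Adipoq-Cre suits if deletion in all fat is acceptable.

Use four cages to intercross the floxed mice and cross a floxed male to Cre carriers, leaving six for weanlings. Then mate Cre/+; flox/+ to flox/flox, which gives a quarter knockouts and a quarter floxed littermate controls. Generations take ten to twelve weeks, and without balancers you must genotype everyone. Include a deleted-allele PCR to catch germline or early embryonic recombination.

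Confirm loss in the first knockouts by qPCR within the floxed exon, expecting some residual signal from non-adipocytes. Breeding those knockouts to flox/flox raises your yield to half.

Aim for eight to ten per genotype per sex in staggered batches, and test some Cre-only mice too. At ten to twelve weeks, house them singly at 4°C and take hourly temperatures for up to six hours, keeping food access consistent. Get approval started now, including a removal cutoff such as 30°C.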